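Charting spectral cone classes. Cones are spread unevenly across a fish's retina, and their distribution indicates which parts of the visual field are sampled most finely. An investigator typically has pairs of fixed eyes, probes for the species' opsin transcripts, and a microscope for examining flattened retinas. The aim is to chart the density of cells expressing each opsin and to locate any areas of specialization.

Labelled wholemounts are produced by permeabilizing, heating and repeatedly washing a delicate tissue. This treatment apparently dislodges some photoreceptors, so counts can understate density and misrepresent topography.

When an opsin is expressed throughout a recognizable cone type, the work is therefore divided between the eyes. One is hybridized to establish which type carries the transcript. Its fellow is fixed and mounted without hybridization, and counts of that type per unit area supply the map. Because the evidence is narrow and no general correction exists, investigators should compare the two preparations region by region.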